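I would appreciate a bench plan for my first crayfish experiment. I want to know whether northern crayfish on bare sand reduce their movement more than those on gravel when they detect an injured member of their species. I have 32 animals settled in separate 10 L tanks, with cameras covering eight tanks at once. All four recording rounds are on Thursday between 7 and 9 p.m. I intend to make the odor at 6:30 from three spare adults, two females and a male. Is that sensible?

Yes, make it fresh as you propose. Supply becomes troublesome when testing lasts days or weeks. The cue is reported to fade within hours, so people kill a new donor every day, using many animals and confounding donor with date. That is when frozen portions of one pool are useful. Your last trial ends two and a half hours after preparation begins, so one fresh batch serves every tank, and freezing would gain you nothing.

1. Randomly assign half the tanks of each substrate to cue and half to water. Include all four combinations equally in each round.
2. Chill the donors for ten minutes and kill them by splitting along the midline. Avoid chemical anesthetics, which could enter the rinse.
3. Cut across both claw palms and three abdominal joints. Flush each of the ten exposed faces with 10 mL of water, collecting 100 mL per donor.
4. Filter and combine the rinses, then add 40 mL to 360 mL of water. This covers sixteen doses with some to spare. Use it within about 3.5 hours of collection.
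5. Add food odor and film a five-minute baseline. Require at least 30 seconds of movement, since a resting animal cannot slow down.
6. Add food odor again, deliver 20 mL of diluted cue or water within about 5 cm of the animal, and film another five minutes. Cue exposure is 1 donor per liter × 0.02 L ÷ 10 L, or 0.002 donors per liter.
7. Score time moving as (after − before)/before, and compare the cue-minus-water difference between substrates.

Experience with this cue differs among labs, so verify that yours gives more negative scores than water before interpreting any substrate effect. Discard what remains on Thursday night.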